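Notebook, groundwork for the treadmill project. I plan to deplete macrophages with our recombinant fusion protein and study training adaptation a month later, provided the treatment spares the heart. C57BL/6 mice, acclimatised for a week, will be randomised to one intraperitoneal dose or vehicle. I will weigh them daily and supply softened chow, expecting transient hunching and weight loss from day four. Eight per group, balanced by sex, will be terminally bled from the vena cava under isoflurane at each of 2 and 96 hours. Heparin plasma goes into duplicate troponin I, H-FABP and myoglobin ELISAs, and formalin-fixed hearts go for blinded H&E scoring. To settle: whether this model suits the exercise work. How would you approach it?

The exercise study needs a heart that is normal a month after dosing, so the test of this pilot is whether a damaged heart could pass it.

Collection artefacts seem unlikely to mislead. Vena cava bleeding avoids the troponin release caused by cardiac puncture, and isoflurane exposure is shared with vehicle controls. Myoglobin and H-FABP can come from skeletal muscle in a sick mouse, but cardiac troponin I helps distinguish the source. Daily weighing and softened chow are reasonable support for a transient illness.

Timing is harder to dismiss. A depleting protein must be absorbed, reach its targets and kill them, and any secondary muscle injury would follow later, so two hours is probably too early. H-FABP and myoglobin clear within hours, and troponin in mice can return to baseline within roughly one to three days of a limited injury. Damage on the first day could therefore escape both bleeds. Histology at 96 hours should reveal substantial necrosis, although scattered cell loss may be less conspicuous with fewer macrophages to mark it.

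Damage within surviving myocytes may not show on H&E at all, so clean sections cannot make up for mistimed blood samples.

Does bleeding at the onset of illness offer any protection? It does only if the heart is still leaking then. Hunching and weight loss can trail the initial injury by days, and markers can normalise while damage remains. The informative period is therefore likely to be the one in which the mice look well. Would a single bleed within it suffice? A short pulse on the first day could be gone by 48 hours, whereas slower injury might barely register at 24. The duration of troponin elevation varies between laboratories and is unknown for this protein, so both possibilities need checking.

Make two changes before committing to treadmill work. Add collections at about 24 and 48 hours, and shift the two-hour collection to 6–8 hours, all with vehicle controls bled in the same way. Retain the 96-hour group. Treat a clear troponin I rise as evidence that the treatment does not spare the heart, even if it later subsides and histology is normal. Proceed if the series is negative, reporting that result as applying to those times only.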